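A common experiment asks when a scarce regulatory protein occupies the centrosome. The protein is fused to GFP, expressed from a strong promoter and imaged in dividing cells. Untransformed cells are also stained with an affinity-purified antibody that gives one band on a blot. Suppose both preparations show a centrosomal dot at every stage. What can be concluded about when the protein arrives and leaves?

Start from what produces each dot.

Fusion signal = normal binding + binding driven by excess protein.

Antibody signal = target + anything else recognized.

Excess protein can occupy the centrosome outside its normal window. The antibody may recognize a permanent coiled-coil component of similar size, hidden within the single band. That explanation is plausible but unproven, and staining null or depleted cells tests it. Either extra term can persist while the native term is zero, so agreement validates neither method. Timing remains open.

To remove both terms, insert mNeonGreen at the endogenous gene without an added promoter, and confirm by genomic PCR. If it is dim, use tandem mNeonGreen, since raising expression restores the first error. Check growth and mitotic duration against the parent, then film with red tubulin, starting before mitosis.

Mitoses vary in length, so set mitotic entry to zero and express event time t as t/A before anaphase onset A, or (t−A)/(C−A) afterward, where C is cytokinesis. A faint pool could escape detection, so describe dark stages as "not detectable."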